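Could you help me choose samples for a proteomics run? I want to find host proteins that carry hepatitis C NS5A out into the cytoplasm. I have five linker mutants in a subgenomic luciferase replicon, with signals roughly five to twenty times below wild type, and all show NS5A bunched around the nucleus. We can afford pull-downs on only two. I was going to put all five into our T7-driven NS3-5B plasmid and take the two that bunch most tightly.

An NS5A staining pattern can reflect how much a replicon replicates as well as what the mutation does to the protein. Your pull-downs could therefore end up cataloging the effects of low replication. The T7 screen cannot settle this, since some mutants cluster there yet look normal in replicons.

First find preferably two equally impaired controls for each candidate, such as domain II mutants. Divide 72-hour luciferase by the four-hour reading, normalize to wild type's ratio, and confirm similarly reduced NS5A by blot.

Image them together at 72 hours with wild type and a polymerase-dead control, costaining NS3. In random positive cells, measure punctum distances to the nuclear edge and count puncta separately. Compare per-cell summaries across independent experiments, and check confluence effects by seeding distinguishably tagged populations together.

Spend your budget on mutants that cluster while their controls stay dispersed, even if they look normal from a plasmid. That still won't prove clustering causes their poor replication. Experience differs between labs, so confirm the distinction in your cells before booking the run.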